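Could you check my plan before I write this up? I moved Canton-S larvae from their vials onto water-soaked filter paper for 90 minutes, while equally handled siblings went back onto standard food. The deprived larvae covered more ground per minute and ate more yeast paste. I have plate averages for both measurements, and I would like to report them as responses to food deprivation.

Go ahead and compare deprived with fed larvae, using plates as replicates, and report both differences with confidence intervals as effects of food deprivation.

Thirst complicates this reading when larvae are held on concentrated sugar, such as 20% sucrose, which draws water out of them. In that case, 15 minutes on plain water restores crawling without any protein. Yours spent the whole period on water-soaked paper, so a water rescue would give them nothing they lacked. Keep your phrase "food deprivation," since you withheld every nutrient together.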